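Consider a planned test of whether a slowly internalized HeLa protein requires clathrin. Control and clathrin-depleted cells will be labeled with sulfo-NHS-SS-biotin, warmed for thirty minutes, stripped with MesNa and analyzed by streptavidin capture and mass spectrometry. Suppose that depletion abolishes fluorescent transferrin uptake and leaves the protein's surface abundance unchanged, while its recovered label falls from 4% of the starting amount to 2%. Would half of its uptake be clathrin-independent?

Incomplete depletion is the natural objection, but the loss of transferrin uptake indicates that the pathway is shut down. Notice instead that the argument assumes a baseline of zero after a removal step. Removal is seldom perfect, and what it leaves is indifferent to the process under study. Such a remainder looks just like a component that resists inhibition.

In this experiment, nearly all of the labeled protein stays outside. If MesNa misses 2% of it, true uptake of 2% reads as about 4%, and no uptake reads as 2%. Complete dependence on clathrin would give exactly the supposed result, and the second pathway would be imaginary. With a residual of 0.1%, however, most of the resistant signal would be real.

Both residuals are plausible, because laboratories get differing results with HeLa cells. No conclusion follows until surviving surface biotin has been measured alongside uptake. Prepare labeled, never-warmed, stripped cells for both the control and depleted conditions.

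If their signal approaches that of warmed cells, block after stripping and quenching, using 25–50 µg/mL free streptavidin on intact cells for 30 minutes in the cold. Verify that this removes surface staining and spares intracellular staining, and wash out the excess thoroughly before lysis. Carry each never-warmed control through the same steps, subtract its peptide peak areas from the corresponding warmed ones, and only then calculate the clathrin-independent share.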